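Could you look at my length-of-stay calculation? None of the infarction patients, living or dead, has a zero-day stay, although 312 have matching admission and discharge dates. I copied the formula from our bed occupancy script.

Your formula almost certainly counts same-day stays as one day, as bed occupancy scripts often do. Look for either a +1 after the date subtraction or a floor such as max(1, days).

Check a patient discharged the day after admission. If the stay is 2, you have the +1 and every stay is inflated by a day. If it is 1, you have the floor and only those 312 are affected.

For length of stay in nights, use discharge date minus admission date, then confirm that you get exactly 312 zeros. If you don't, check for timestamps being rounded up. Keep a minimum of one day only if your reporting standard requires it, and flag same-day cases separately, since early deaths and transfers can make stays look misleadingly short.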